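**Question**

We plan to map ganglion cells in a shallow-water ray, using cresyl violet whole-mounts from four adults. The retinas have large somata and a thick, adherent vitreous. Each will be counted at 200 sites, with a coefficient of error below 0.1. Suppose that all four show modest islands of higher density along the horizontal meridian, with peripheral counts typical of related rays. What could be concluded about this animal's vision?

**Model answer**

Sparse sampling is an unlikely explanation, given 200 sites and that precision.

However, detection requires a chemical to cross a layer that may vary from place to place. Shielded material goes unrecorded, while exposed material gives reassuring results. A peptide released by bacteria can similarly escape acid extraction, probably inside membrane vesicles, although added free peptide assays perfectly well.

The vitreous could be shielding central cells from the dye, with the periphery supplying the false reassurance. We might then report several weak specialisations in an animal with one strong streak. Four retinas prepared alike could share the error.

Neither topography nor acuity can yet be concluded. In triggerfish, vitreous can adhere most firmly along the meridian and weaken staining, probably breaking up the streak and lowering its peak two- to threefold. Whether rays behave likewise needs checking. Compare meridional with peripheral staining, and treat faint areas as missing data. If they overlap the band, prepare further retinas, removing the gel thoroughly without scraping. Accept the islands only if they persist in clean, evenly stained preparations.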